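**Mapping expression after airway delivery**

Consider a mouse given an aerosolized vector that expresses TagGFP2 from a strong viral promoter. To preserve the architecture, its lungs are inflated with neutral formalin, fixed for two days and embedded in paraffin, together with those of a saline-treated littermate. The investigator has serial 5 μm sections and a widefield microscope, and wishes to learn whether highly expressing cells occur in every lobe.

A hasty report that these blocks can be read only with antibodies would mistake dimming for destruction. Cells rich in TagGFP2 or mScarlet can retain enough fluorescence after such processing to be seen directly. Routine immunostaining takes two days, and its heated retrieval step may remove the very signal that an hour's work would have shown.

The first examination is therefore made without antibodies. Slides are warmed at about 60°C until the wax melts, cleared twice in xylene, and taken through 95% ethanol, 75% ethanol and water, allowing 3 minutes per bath. They are mounted in aqueous antifade with DAPI and promptly photographed through FITC filters. Genuine signal follows cell outlines and clearly exceeds the littermate's at the same unsaturated exposure. Objects that also glow red are probably autofluorescent.

Survival is not assured. The evidence is qualitative, experience differs among laboratories, and bright histone-tagged eGFP or zsGreen can go dark in paraffin. Each laboratory should compare direct and immunostained neighbouring sections from known expressing tissue. An adjacent section must also be stained whenever a lobe appears negative or equivocal, or dim cells need counting.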